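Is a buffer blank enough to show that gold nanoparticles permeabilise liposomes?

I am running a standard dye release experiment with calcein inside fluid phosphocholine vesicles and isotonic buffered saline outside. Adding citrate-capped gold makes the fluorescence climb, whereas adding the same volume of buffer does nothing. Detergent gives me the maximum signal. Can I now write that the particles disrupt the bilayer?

You can write that they cause leakage in that saline. The NaCl that balances the dye's osmolarity may be part of the cause. At around 100 mM NaCl, citrate-capped gold can release dye quickly, yet in low salt it can stick to these membranes and bend them while releasing almost none. Salt without gold leaves them sealed, so your blank would be flat whether or not salt was required.

To find out, replace the NaCl with a non-ionic osmolyte. Split one vesicle batch four ways: saline, saline with gold, sucrose, and sucrose with gold. Keep the buffer, pH and particle-to-lipid ratio constant, and match both media to the internal osmolarity. Sucrose needs roughly twice the molar concentration of NaCl.

For each medium, percentage release is 100 × (sample − blank)/(detergent maximum − blank). Release only in saline should be reported as salt-dependent. Release in both means that added salt is unnecessary.

The direct evidence for this effect covers few conditions and its mechanism is unsettled, so let those four cuvettes decide for your particles.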